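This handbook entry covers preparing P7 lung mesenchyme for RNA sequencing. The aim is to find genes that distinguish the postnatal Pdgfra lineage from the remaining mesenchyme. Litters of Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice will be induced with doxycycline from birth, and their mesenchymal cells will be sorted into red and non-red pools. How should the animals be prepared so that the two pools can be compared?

1. Feed ordinary chow throughout pregnancy, so that induction begins after birth.
2. At P0, weigh every pup and inject doxycycline once, intraperitoneally, at 100 mg/kg. This step matters most. In bench experience, feeding the dam alone labels far fewer cells, and missed lineage cells land in the non-red pool, blurring the expression differences.
3. Use 10 mg/mL in sterile saline, which means 13 µL for a 1.3 g pup. Choose a 30-gauge or finer needle and watch the site, since leakage reduces the dose.
4. Give the dam chow containing 625 mg doxycycline per kg from P0 to P7. Labeling can continue all week, so the red pool is not a snapshot of birth.
5. Examine undosed mice of the same genotype to confirm that background labeling is rare.
6. Measure the fraction of Pdgfra-expressing cells that are red, because a pure red pool can still be an incomplete one. If coverage is poor, check technique, drug and genotypes, then try repeat dosing.

Submit the pools for sequencing once coverage is good.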